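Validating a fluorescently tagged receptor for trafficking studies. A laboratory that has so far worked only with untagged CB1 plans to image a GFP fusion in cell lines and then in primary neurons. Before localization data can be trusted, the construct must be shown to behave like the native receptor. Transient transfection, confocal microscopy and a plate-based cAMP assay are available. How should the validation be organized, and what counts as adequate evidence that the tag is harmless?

Compare tagged and untagged CB1 side by side at matched, low expression, testing signaling, then trafficking, then behavior in neurons. Fix the acceptance limits beforehand.

Use monomeric GFP with a flexible linker. A C-terminal fusion is the usual starting point, although it can disturb interactions with the tail. An N-terminal tag preceded by a signal peptide is the fallback.

In HEK293 or CHO cells, titrate the DNA and measure inhibition of forskolin-stimulated cAMP across about 0.01 nM to 1 µM CP55,940. Include empty vector, pertussis toxin, and rimonabant to assess constitutive activity. Overexpression can hide impaired coupling, so match levels by CB1 immunostaining, using an antibody whose epitope is clear of the tag. A high-efficacy agonist like CP55,940 may also hide it, even across a full curve, probably because it needs few working receptors. Evidence for this is mixed, so check in your cells with curves for the endogenous agonist 2-AG and the partial agonist THC.

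Normal cAMP responses do not establish normal trafficking. Use surface staining with an extracellular antibody to compare both constructs at rest, over 5 to 60 minutes of agonist, and after washout. Some endosomal CB1 is normal, whereas a reticular pattern suggests ER retention. Check that GFP and antibody signals coincide in permeabilized cells.

In neurons, image dim cells and look for the axonal surface enrichment and somatodendritic vesicles typical of endogenous CB1.

Reasonable evidence is an EC50 within two- to threefold for each agonist, with maximal responses and internalization within about 20%, across at least three independent experiments, plus correct neuronal polarity. Confidence intervals should fall inside those limits, because a nonsignificant difference alone does not show equivalence.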